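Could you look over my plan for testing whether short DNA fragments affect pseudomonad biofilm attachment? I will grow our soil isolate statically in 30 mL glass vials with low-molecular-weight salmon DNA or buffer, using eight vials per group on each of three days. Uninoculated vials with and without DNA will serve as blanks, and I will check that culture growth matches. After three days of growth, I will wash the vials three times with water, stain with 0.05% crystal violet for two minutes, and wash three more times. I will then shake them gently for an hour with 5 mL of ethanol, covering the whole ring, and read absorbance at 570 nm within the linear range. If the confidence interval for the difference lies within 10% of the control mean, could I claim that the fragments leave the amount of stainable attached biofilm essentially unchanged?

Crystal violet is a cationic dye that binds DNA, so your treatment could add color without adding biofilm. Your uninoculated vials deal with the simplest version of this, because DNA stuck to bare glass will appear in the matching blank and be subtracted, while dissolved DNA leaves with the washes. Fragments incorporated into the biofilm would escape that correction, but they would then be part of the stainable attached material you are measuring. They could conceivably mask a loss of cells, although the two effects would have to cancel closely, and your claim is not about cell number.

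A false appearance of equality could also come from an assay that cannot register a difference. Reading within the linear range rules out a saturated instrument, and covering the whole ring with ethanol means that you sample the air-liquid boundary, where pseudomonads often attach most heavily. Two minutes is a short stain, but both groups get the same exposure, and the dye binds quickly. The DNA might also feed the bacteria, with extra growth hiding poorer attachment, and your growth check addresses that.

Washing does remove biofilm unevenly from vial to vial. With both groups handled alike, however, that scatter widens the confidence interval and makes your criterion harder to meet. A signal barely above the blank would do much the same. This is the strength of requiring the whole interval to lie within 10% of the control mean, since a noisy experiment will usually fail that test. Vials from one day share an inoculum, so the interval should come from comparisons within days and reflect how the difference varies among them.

An interval cannot expose an error shared by all the treated vials, though, and those incorporated fragments suggest one. They could alter how tightly the layer holds the dye, while your comparison assumes that ethanol releases an equal fraction from both groups. If controls bound 100 units and released 90, while treated films bound 130 and also released 90, you would get precise agreement despite a real increase.

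Those numbers are only illustrative. The reason to take them seriously comes from a small amount of experimental work, in which pseudomonad films grown with short DNA have sometimes remained more colored than controls after ethanol. I cannot say whether your isolate will, but the same vials can tell you.

After draining the ethanol, elute every vial, blanks included, for an hour with 5 mL of 10% (v/v) acetic acid, and read at 570 nm. If color remains, repeat this for both groups. Calibrate each solvent with dye standards, sum the recovered masses, and judge your 10% margin on those totals. As the plan stands, you could say only that the fragments leave the ethanol-extractable dye essentially unchanged.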